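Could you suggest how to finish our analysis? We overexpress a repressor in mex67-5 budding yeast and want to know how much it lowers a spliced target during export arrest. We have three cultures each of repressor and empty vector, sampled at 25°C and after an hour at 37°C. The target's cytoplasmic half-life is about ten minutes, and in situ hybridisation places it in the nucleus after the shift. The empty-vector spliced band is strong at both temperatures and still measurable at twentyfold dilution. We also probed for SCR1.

The usual approach is to compare repressor with empty vector directly in mex67-5. Its weakness is that the nuclear exosome can destroy retained mRNA, leaving the control too faint to reveal further repression. When that happens, you move to mex67-5 rrp6Δ and harvest while spliced RNA is plentiful.

Your control, however, stays abundant under the block and can be measured at a twentieth of its level. Old cytoplasmic RNA cannot explain that, since six half-lives leave only about 2% of it. Keep your strain and proceed as usual.

1. Quantify spliced and unspliced bands separately on unsaturated exposures, and divide each by SCR1.
2. Calculate 1 − S(repressor)/S(empty vector), where S is normalised spliced RNA at 37°C. Report the variation between cultures.
3. Repeat the calculation at 25°C and compare, because a constitutively expressed repressor was already acting before the shift.

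Results on the fate of retained RNA are mixed between labs, so check the blocked control again for any new target. This one needs no RRP6 deletion.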